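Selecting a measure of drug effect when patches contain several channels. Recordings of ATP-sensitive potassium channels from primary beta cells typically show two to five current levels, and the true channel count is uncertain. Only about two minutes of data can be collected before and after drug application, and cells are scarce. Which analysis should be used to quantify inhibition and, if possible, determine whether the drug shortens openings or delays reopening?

Use NPo, which needs no channel count. Divide mean baseline-subtracted current by unitary current, and report fractional inhibition as 1 − NPo(drug)/NPo(control) for each patch.

For mechanism, idealize all levels and count upward steps in the number of open channels:

- Mean open time is NPo × duration divided by the number of openings. A decrease indicates shorter openings.
- Lower opening frequency with unchanged open time suggests delayed reopening, although this cannot be distinguished from losing active channels. Absolute closed times require the channel count.

Brief flickers dominate KATP event counts, so repeat the analysis ignoring closures under about 2 to 5 ms to look for shortened bursts.

Rundown mimics inhibition, so bracket the drug with control and washout where possible. In inside-out patches, finish with millimolar ATP to establish the zero-current baseline.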